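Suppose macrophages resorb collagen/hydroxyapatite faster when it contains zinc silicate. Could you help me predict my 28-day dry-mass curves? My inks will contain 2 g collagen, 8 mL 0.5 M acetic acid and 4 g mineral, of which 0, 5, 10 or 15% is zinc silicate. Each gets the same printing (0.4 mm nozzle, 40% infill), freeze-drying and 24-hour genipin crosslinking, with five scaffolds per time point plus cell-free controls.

Your balance will record cellular resorption plus passive loss, minus anything deposited, so the question is whether the cell-free controls remove the other differences between formulations.

Architecture would not fully cancel, because more accessible surface could help macrophages more than it helps passive dissolution. However, you hold total mineral constant. With densities of roughly 4.1 g/mL for zinc silicate and 3.2 for hydroxyapatite, replacing 0.6 g changes the volume by about 0.04 mL in nearly 11 mL of ink. Water content, which largely sets freeze-dried porosity, is fixed, as is the toolpath that sets the large pores. Zinc silicate can consume some acetic acid and alter ink flow, although every ink is already partly neutralised by excess hydroxyapatite. Mimicking a 30% increase in resorption would take a roughly comparable increase in accessible area, which is unlikely if the strands print similarly.

The cells' own mass is also absent from the controls. A million macrophages weigh roughly a few tenths of a milligram dry, so against scaffolds of tens of milligrams they could mask a small early loss, but hardly a substantial one by day 28. Faster passive dissolution of the zinc-containing scaffolds is a more direct contribution, but cell-free controls of each composition, given the same medium changes and rinses, should account for most of it.

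On your supposition, I would expect all curves to show a small early drop as soluble material leaves, followed by a gradual decline and increasing separation. The 0% scaffolds should retain the most mass, followed by 5, 10 and 15% if the stimulation keeps rising with dose, although the upper doses could level off. Cell-free curves should be shallower. Plot percentage of starting dry mass and compare each seeded curve with its own control: that gap should be larger with zinc silicate. The absolute losses will have to be measured, since they depend on cell number and crosslinking.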